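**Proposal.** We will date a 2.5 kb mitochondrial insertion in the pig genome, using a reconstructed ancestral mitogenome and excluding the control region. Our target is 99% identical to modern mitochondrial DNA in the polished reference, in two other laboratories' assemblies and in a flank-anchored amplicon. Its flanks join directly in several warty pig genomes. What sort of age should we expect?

**Review.** A near-perfect match between a rare sequence and an abundant one invites caution, because assembly can apparently substitute the abundant version's bases. An old insertion treated that way can seem about fivefold too young.

That explanation requires the high identity to be a product of the assembly, so that a separately obtained sequence would give a lower value. Here the independent sequences agree, including an amplicon tied to the nuclear site. The empty site in close relatives also fits a late arrival. These are the conditions under which youth is credible.

Expect a recent origin, probably after the split from warty pigs. Proceed as written: among sites where ancestral and modern mitogenomes differ, find the fraction f matching the modern base, multiply the ancestor's age by (1 − f), and report a range.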